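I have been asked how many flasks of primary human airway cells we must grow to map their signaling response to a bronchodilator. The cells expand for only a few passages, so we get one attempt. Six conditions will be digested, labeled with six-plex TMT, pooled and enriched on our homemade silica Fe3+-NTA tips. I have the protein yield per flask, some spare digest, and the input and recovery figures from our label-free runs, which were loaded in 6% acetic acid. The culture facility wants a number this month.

Every site in the final table will come from a peptide that was tagged first and then had to stay on the iron. Our old figures describe untagged peptides. Although TMT leaves the phosphate intact, tagged phosphopeptides tend to run through Fe3+-NTA in 6% acetic acid, and they escape TiO2 too. A flask count based on those figures could leave us short. I need milder loading and a recovery measured on labeled material.

1. I will dilute 250 µL of glacial acetic acid to 50 mL with water, without acetonitrile, and check that this 0.5% solution is near pH 3.
2. I will label, pool and desalt the spare digest, then split it between this buffer and our old one. Each tip gets equilibrated in its loading buffer.
3. After loading, I will wash with 1% trifluoroacetic acid in 80% acetonitrile and then 0.5% acetic acid, saving everything that runs through. I will elute with 200 mM ammonium dihydrogen phosphate and desalt.
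4. I will compare phosphopeptide counts, specificity and precursor areas of shared peptides. Reporter ratios cannot help, since all channels are lost together.
5. I will dry, desalt and re-enrich the saved liquid in 0.5% acid. With first and second eluate areas E and F, recovery is about E/(E+F).
6. That estimate ignores peptides that never bind, so for the budget I will compare TMT-labeled standards added before and after enrichment.

The required pool equals our usual input multiplied by unlabeled recovery divided by labeled recovery. If labeled recovery were half the old value, I would need twice the input. Dividing by six and by the digest yield per flask, then rounding up, gives flasks per condition.

There is no universal recovery figure to borrow, and 0.5% is not a proven optimum, so the facility gets its number after the pilot.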